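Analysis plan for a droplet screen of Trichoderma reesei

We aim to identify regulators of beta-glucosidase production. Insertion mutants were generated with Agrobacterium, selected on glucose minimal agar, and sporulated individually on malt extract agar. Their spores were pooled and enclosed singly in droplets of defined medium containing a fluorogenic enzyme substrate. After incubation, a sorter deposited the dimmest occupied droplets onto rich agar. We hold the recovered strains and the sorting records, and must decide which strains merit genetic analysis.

The droplet was the first place where these mutants had to grow alone without rich nutrients. On the selection plates they lay among bacteria and untransformed hyphae, which may feed deficient transformants. That mechanism is unconfirmed, but selection cannot be taken as proof of nutritional independence. An auxotroph would stall in its droplet, appear dim, and revive on the recovery plate.

Sorting would concentrate such strains. Their share of hits equals their library frequency multiplied by their chance of being sorted, divided by the overall hit rate. If one spore in a thousand were deficient and nearly all of these fell in a gate retaining 0.5% of occupied droplets, they would make up about 20% of hits. We will therefore measure their share before calling any strain a regulatory mutant.

First, we will isolate each hit from one spore on rich medium, verify freedom from bacteria, and wash its spores to reduce carried nutrients.

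Second, we will spot equal spore numbers on rich medium, antibiotic-free selection medium, and solidified droplet medium. Strains will be kept apart, and their diameter and density compared with the parent's after about a week.

Third, we will compare sole carbon sources that the parent can use, including glucose, glycerol and acetate.

Fourth, we will assign provisional classes. Strains thriving only on rich medium are candidate auxotrophs, those weak throughout have general defects, and those failing on certain carbon sources have utilization defects.

Fifth, we will attempt rescue with pools of amino acids, vitamins and nucleobases, followed by individual components. Wherever nitrate is the nitrogen source, we will also substitute ammonium to test assimilation. We will not infer biosynthetic genes from poor growth, which peroxisome defects can also cause.

Finally, we will measure hyphal biomass and fluorescence in droplets with and without supplements to see whether both recover. We will report each class count and require complementation or independent deletion before assigning a causal gene.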